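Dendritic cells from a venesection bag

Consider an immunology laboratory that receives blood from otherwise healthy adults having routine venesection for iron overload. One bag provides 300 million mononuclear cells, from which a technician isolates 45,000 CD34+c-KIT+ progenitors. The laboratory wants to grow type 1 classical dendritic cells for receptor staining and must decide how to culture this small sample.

The conventional route, cytokine expansion followed by OP9/OP9-hDLL1 coculture, suits cord blood but can leave non-mobilized progenitors barely growing. Instead, place 1,000 fresh progenitors in each well on day-old, irradiated stroma comprising 2,250 human bone marrow mesenchymal stromal cells and 750 OP9-hDLL1. Maintain them for two to three weeks with FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 each), IL-7 (1) and M-CSF (0.5). Numbers rise about a hundredfold, some ten times the OP9-only harvest, and cDC1-like cells are more frequent. Laboratories disagree on the benefit, so confirm it with parallel wells from one donor.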